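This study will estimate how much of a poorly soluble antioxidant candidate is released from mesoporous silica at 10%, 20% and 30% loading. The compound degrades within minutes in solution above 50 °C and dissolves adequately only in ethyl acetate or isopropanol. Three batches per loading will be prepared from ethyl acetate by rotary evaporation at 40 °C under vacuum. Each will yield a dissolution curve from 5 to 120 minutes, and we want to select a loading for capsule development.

Preparation will proceed as proposed. Evaporating cool under vacuum is known to slow fenofibrate release from Syloid silica relative to atmospheric boiling, which makes boiling worth considering for drugs that tolerate heat. This compound decomposes well below the boiling point of either usable solvent, so cool evaporation is the appropriate choice and no boiled batches will be added. We will plot mean percent released and its standard deviation against time for each loading, and select the loading that gives the highest release sustained over the two hours.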